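I could easily assume that any proteasome activity surviving the inhibitor PR-957 owes nothing to its target subunit, β5i. But one β5i-containing form of this protein-degrading machine needs extra inhibitor, possibly because of a neighbouring subunit. A dose set on the most sensitive form undercounts β5i. Calibration on an easy target misleads me about harder ones.

Now for my own job.

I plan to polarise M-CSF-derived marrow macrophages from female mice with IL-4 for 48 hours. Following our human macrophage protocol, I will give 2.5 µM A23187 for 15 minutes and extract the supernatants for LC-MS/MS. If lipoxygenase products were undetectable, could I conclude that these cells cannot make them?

My conditions also come from a responsive target, so a sluggish one could stay below detection. The ionophore is my minimal dose, and I might mistake untriggered capacity for missing capacity.

So I could not conclude that. A23187 can be weak in these cells, whereas sterile-filtered *Staphylococcus aureus*-conditioned medium can give substantially more cyclooxygenase and 5-, 12- and 15-lipoxygenase products. Sustained activation might explain this, but that is unproven. I will make conditioned medium my default, at 1% v/v for 3 hours at 37 °C, against 1% uninoculated broth. Since findings vary between laboratories, my first plate will carry both stimuli, and I will report any remaining blanks only as undetected under those conditions.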